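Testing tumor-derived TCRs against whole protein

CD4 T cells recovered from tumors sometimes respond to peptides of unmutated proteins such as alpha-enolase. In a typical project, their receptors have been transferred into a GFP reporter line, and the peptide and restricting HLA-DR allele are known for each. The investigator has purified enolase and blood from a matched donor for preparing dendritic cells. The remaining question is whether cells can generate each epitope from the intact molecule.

Apply HLA blockade to presenters that receive no protein as well as to those that do, and run a weaker presenter beside the dendritic cells. Enolase is made by the presenters themselves. If they already display the epitope, a specific receptor fires in the background well, and the customary stimulation index sinks toward one.

Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 blood mononuclear cells from one donor. Give loaded and unloaded cultures either anti-HLA-DR or its isotype at 10 µg/mL. Include reporters alone, cognate peptide and an irrelevant TCR. Using percent GFP-positive cells, calculate:

Added-protein response = loaded − unloaded

HLA-dependent baseline = unloaded with isotype − unloaded with blockade

Judge both against replicate variation and the irrelevant receptor. A blockable added-protein response indicates processing. A substantial HLA-dependent baseline is grounds for retaining the receptor and reading its protein response on whichever presenter is quieter.

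Such baselines are sparsely documented, and they can also reflect alloreactivity or another self peptide. Attribute one to enolase only after testing donors sharing just the restricting allele and knocking down the protein.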